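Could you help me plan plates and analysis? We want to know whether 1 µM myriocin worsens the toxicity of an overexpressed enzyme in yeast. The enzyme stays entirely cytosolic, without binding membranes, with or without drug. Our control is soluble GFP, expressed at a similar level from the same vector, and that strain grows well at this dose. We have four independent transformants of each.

Most people would first ask whether the dose is too harsh, but your GFP strain's growth answers that. Before counting plates, I'd ask whether the control carries the same incidental burden as the test, since otherwise generic effects look specific. On peptide arrays, for example, even an inactive phosphatase can yield hits against buffer, for reasons still unknown.

With sphingolipid inhibitors, that mismatch arises when the test protein goes to the plasma membrane. Even benign GFP anchored there forms puncta and can become toxic while soluble GFP is unaffected, which is why α-synuclein needs an anchored control. Your enzyme remains in the cytosol, so soluble GFP already matches both its location and its amount.

Keep your two constructs. Spot dilutions of all eight cultures on paired drug and vehicle plates, and read them after about three days. Calculate treated over untreated growth for each transformant, then compare the four enzyme ratios with the four GFP ratios.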